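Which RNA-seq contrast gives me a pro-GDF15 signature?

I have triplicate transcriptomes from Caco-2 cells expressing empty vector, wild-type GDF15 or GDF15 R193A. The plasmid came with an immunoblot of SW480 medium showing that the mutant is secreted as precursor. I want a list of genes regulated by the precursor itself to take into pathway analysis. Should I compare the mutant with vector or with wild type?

Your blot comes from SW480, but your RNA comes from Caco-2, where R193A still yields mature-sized GDF15. Either contrast could therefore reflect mature protein. A second convertase motif at residues 209–212 is a possible, untested cause.

Search the entire precursor for arginine pairs with two residues between them. Then immunoblot reduced medium from your three Caco-2 groups and calculate mature/(mature + precursor). Label the signature precursor-specific only if mature protein is negligible with the mutant. Otherwise, switch host or construct and validate again before sequencing.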